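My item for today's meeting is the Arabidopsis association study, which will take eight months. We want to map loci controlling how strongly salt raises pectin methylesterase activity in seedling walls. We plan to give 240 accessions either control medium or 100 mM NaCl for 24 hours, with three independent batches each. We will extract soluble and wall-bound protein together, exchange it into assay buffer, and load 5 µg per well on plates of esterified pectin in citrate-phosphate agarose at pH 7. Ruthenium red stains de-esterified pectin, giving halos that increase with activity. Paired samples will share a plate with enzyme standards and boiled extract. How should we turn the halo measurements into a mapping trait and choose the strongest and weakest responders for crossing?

The natural trait is the log ratio of salt to control activity, with each halo converted through its plate's standard curve. Shared plates and standards handle plate variation and the roughly logarithmic halo response, boiled extract covers nonenzymatic staining, and buffer exchange removes salt carryover. None of these threatens the design much.

What remains unestablished is that salt treatment raises activity as this assay measures it. From general pectin biochemistry, cations can stimulate plant methylesterases directly by loosening their attachment to negatively charged pectin. Activity in the wall also depends on local pH and on inhibitor proteins, many of which bind less well near neutrality. Salt could therefore increase de-esterification in a seedling without changing the amount of enzyme.

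The protocol would erase much of that response. Pooling fractions hides movement between bound and soluble enzyme, buffer exchange removes the ionic difference, and pH 7 may release inhibited enzyme. The halos would report extractable capacity, which could stay level or even fall. Ratios would still yield a ranking, but its extremes might reflect noise or changes in the other proteins making up the 5 µg.

Against this, 24 hours is ample for altered enzyme expression, which would survive extraction. However, the enzymes form a large family whose members need not respond together, and no stated observation shows a net rise. Both accounts are credible, and the risk is too substantial to carry for eight months.

The proposal for the meeting is a pilot of about eight diverse accessions in three batches, comparing the planned halos with wall methylester content, measured as methanol released per uronic acid in matched seedlings. If halos rise reproducibly where esterification falls, the full study should map the batch-adjusted log activity ratio and choose parents from the extremes of estimates shrunk for noise. If walls respond while halos do not, the trait should become the change in esterification. The 240-accession screen and the crosses should wait for that result.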